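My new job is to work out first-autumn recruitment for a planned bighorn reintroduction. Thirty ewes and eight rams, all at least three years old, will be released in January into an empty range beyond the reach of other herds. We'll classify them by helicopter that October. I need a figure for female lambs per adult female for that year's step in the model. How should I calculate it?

I'll be dividing by a count made on looks alone, which gives too low a rate if anything else can pass for the thing counted. In established herds, yearlings of either sex probably inflate the ewe total, leaving a model's adults with too few lambs.

What could pass for a ewe here? Every founder will be mature, the rams will have unmistakable horns, and anything born after release will still be a lamb. With no residents or neighbors, there won't be a yearling on the mountain that October.

So I'll simply divide lambs by recorded ewes, halve the result for females, and apply it to the adult females alive at that census. That year's figure needs no adjustment for yearlings.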